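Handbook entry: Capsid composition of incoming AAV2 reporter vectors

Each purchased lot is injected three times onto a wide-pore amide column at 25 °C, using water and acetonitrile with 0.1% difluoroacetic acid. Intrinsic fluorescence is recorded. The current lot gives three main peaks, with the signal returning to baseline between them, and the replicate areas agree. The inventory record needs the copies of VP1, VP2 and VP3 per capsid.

A hasty count can credit part of VP1 to VP2 when their peaks overlap. This happens on hot amide-HILIC columns, where running at 60 °C can roughly halve the apparent VP1:VP2 ratio. This lot was separated to baseline at 25 °C, so ordinary integration of the existing runs is appropriate.

1. Assign the main peaks as VP3, VP1 and VP2, because that is their elution order under these conditions.
2. Integrate each peak to baseline. Keep any small peak between VP3 and VP1 separate, since it probably contains modified VP3.
3. Divide each area A by that protein's tryptophan count W, because proteins with more tryptophans give more signal per molecule.
4. Calculate copies as 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), since a capsid contains 60 subunits.
5. Enter the mean and spread of the three injections, along with the column temperature, so that later lots can be compared fairly. Label the values as fluorescence estimates, because the response correction is approximate.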